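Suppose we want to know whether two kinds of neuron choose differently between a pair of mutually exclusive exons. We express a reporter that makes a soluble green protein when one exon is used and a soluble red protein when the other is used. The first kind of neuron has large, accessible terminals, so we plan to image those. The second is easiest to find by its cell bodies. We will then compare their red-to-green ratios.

That plan changes location along with cell type. Although splicing is nuclear, one neuron can give two ratios. In larval fly motor neurons, reporters for mutually exclusive cacophony exons favor the dominant exon more strongly in terminals than in cell bodies, perhaps through selective transport and local translation of reporter transcripts. Should our reporter behave similarly, identical splicing could look different. Before pooling compartments, we would need to image both in the same neuron type, with matched, unsaturated settings, and find agreement. So for this experiment, we will measure cell bodies in both groups.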